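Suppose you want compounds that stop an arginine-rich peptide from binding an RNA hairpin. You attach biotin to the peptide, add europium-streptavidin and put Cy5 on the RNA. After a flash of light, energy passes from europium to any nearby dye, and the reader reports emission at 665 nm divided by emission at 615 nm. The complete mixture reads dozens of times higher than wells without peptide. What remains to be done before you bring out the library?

The detail that catches an experienced eye is a very basic peptide on a protein with four biotin sites. Such clusters might grip RNA almost anywhere. That mechanism is unproven, but with Tat and TAR, streptavidin on either partner can yield intense signal that is largely nonspecific. If competitors cannot remove it, your inhibitors will look inactive.

So try to make your signal go away. Delete the RNA's binding site, and separately replace the peptide's key arginines. Each change should move the ratio toward background, although mutant RNA may leave a little. Then add unlabeled partners in excess. The wild types should compete and the mutants should not.

If your design fails, put FLAG on the peptide's N terminus, detect it with europium anti-FLAG, and trim the Cy5-RNA to a short hairpin, since extra length can also add nonspecific signal. Then repeat the tests. A displaceable signal at five to ten times background is enough for screening. This lesson comes from one pair in one buffer, so streptavidin remains acceptable wherever it passes.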